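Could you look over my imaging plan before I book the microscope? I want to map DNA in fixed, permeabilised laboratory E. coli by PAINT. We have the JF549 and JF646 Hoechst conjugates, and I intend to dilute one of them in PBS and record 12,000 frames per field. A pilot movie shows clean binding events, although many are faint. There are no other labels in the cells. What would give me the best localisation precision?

The photons you collect from a bound rhodamine–Hoechst probe depend on the surrounding solution, even though binding alone produces the blinking. Both your probes are brighter in a Tris–cysteamine (MEA) buffer, so staying with PBS sacrifices precision. Their binding times remain similar, so the usual worry about thiol-induced dark states is no reason to leave MEA out.

1. Mix 100 mM Tris, 100 mM MEA and 10 mM NaCl on the day, then bring the pH to 8.0. Skip the oxygen scavenger.
2. Titrate the probe from 400 towards 800 pM, keeping spots separate.
3. Collect your 12,000 frames in HILO, using 20–30 ms exposures at 1–5 kW/cm².
4. Record one field in PBS too, keeping the settings fixed and washing at least three times at the exchange.
5. Before merging consecutive localisations, compare photons per frame and nearest-neighbour (NeNA) precision. Check that events have not shortened and that their rate is stable, then merge.

Expect a smaller benefit than with JF503-Hoechst, whose precision improves by roughly a third. Which ingredient causes the gain remains unsettled.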